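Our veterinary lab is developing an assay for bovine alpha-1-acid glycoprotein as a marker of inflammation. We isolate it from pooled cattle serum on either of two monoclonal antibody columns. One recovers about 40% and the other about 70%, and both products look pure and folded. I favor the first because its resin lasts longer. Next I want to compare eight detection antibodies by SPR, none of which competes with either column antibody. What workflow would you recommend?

The usual workflow is to screen against the most convenient pure preparation and trust that noncompeting antibodies are indifferent to how it was isolated. Its weakness is that your protein exists in many glycoforms. A column that prefers some of them delivers their entire surfaces, including any altered epitopes on the far side. You could choose a detector suited to only part of what circulates in cattle.

Begin by finding the missing protein. Pass each flow-through over fresh resin of the same kind. Antigen that still will not bind points to selection, as does low binding stoichiometry for the column antibody.

Then take one serum pool and purify it three ways: on each antibody column and by a broadly recovering route, such as ion exchange with the whole antigen peak pooled. Check that route's recovery too, and finish all portions on the same size-exclusion column. Spend most of your effort here, since this reference reveals what the antibody columns leave out.

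Run all eight detectors and both column antibodies against matched surface amounts of each preparation, attached by the same antibody-independent method. Do not use any detector as an internal standard, however distant its epitope.

Keep response levels and dissociation rates as separate readouts, because an antibody can hold tightly to a minority of molecules. Titrate Fabs toward saturation and compute occupancy as (maximum Fab response / captured antigen response) × (glycosylated antigen mass / Fab mass).

Where preparations disagree, analyze glycopeptides by mass spectrometry. Released glycans give an average that can hide differences at particular sites.

Last, choose the purification that keeps the epitopes you need, considering the broader preparation or a mixture for a total-protein assay. This caution is extrapolated from limited, partly correlative evidence on HIV-1 Env, so only your own comparison can tell you the direction and size of any shift.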